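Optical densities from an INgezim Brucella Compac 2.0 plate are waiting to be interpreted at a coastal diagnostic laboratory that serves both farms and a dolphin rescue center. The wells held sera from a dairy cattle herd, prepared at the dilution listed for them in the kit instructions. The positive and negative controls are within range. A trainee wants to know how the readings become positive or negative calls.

Serum antibodies block the kit's labeled antibody, so color falls as blocking rises. Dividing sample optical density by negative control optical density gives the fraction of binding left, and percent inhibition is therefore 100 × (1 − that ratio).

Other blocking enters the same number, which is probably why dolphin sera give false positives at livestock dilutions and are provisionally run at 1:20. These sera are from cattle, however, for which the kit's settings were established. Keep the prescribed dilution, apply the 40% cut-off, and send any positives for routine confirmation.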